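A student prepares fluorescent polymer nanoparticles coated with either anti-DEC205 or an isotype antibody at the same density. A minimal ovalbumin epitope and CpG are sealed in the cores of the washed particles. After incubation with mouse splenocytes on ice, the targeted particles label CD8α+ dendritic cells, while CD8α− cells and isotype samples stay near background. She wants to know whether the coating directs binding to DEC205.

**1. Most people would first compare targeted with isotype particles, then block the receptor. Is that adequate here?**

Yes. The preparations differ in antibody specificity, and the staining follows the known distribution of DEC205. Her data support the ordinary reading that the coating directs binding.

**2. When would such an experiment need further competitors?**

It would need them if the cargo were exposed. A minimal epitope coupled directly to an antibody can attach to dendritic cells independently, even on ice, and phosphorothioate CpG can do likewise. Cells lacking the receptor then stain, and blockade leaves residual signal. Free peptide or oligonucleotide helps identify the cause. Her cargo is sealed in the cores, where it cannot touch cell surfaces, so she needs neither those competitors nor a redesigned antigen.

**3. How should she finish?**

She should choose a subsaturating particle dose and pretreat one aliquot of cells with 100 µg/ml unlabelled anti-DEC205 for 15 minutes. Using median fluorescence, she calculates (unblocked − blocked)/(unblocked − background). A value near one confirms receptor-dependent binding, and she can proceed to uptake measurements.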